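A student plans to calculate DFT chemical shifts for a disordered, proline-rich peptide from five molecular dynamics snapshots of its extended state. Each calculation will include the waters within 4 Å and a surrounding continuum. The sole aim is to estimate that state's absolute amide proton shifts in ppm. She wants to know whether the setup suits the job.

**1. When does a water shell cause trouble in this kind of calculation?**

It does so when very compact and very extended states of such a peptide are compared using about five snapshots apiece. The waters then erase most of the separation between states. For that task, one screens all nuclei with empirical predictors, followed if necessary by continuum-only DFT. Since experience differs from lab to lab, one also checks several residues with and without waters.

**2. Which detail decides whether that applies here?**

She wants absolute amide proton shifts for a single state, so there is no separation to lose. These protons form hydrogen bonds to water, and a continuum alone predicts shifts that are too low. Explicit waters bring them closer to experiment.

**3. What should she do?**

She should calculate shieldings for all five snapshots, convert them to shifts against a reference calculated at the same level of theory, and report each proton's mean and spread. She should keep both the water shell and the continuum, as planned.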